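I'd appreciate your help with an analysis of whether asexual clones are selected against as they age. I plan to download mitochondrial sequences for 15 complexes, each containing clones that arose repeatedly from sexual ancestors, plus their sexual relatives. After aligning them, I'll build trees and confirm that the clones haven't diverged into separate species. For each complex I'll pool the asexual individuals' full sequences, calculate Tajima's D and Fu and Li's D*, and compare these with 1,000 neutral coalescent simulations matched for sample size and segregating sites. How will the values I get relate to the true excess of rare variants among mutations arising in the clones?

I'll follow a variant into the final number. It either arose after a clone formed or was already present in that clone's sexual founder. Because each complex has several origins, pooling full sequences counts both kinds.

An inherited variant is carried by essentially every descendant of its founder. If I sample three clones with ten individuals each, differences between founders appear in ten or twenty of the thirty sequences. These intermediate frequencies raise pairwise diversity and add segregating sites without adding singletons, pushing both indices upwards. To matter, inherited variants need only be comparable in number to new mutations, and in young clones they could easily outnumber them. Confirming that the clones are one species doesn't remove them, and simulations of a single population don't reproduce this structure.

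Could the bias reverse? A divergent clone sampled only once contributes inherited singletons, so it could where most origins have one representative.

With several individuals per origin, I expect your values to be too high, understating the excess of rare variants and possibly turning positive. Since the inherited share shrinks with age, this could also create an age trend. I would use the sexual relatives to map origins, keep only mutations on asexual branches, and compare them with neutral simulations that preserve the separate origins and their sample sizes.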